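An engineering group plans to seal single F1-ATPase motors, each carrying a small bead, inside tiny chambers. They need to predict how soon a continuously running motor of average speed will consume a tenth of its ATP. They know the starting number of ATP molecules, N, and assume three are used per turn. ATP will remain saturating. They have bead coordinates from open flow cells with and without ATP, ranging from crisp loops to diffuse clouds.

**1. How could timing only the crisp loops spoil the prediction?**

The time is 0.1N/(3v), where v is mean revolutions per second. Most working motors may appear as clouds, and the loops can be disproportionately slow. Underestimating v by a fifth would overstate the time by a quarter. Adding the clouds' angle traces also lowers v, because spurious passages through the center lose turns.

**2. How should the group obtain v?**

They should discard bead pairs and jumping tracks, then split each power spectrum of x + iy into forward F and reverse R. Above drift frequencies, sum(F − R)/sum(F + R) should reach 0.15 overall and 0.2 while running. They then fit a Gaussian to the running stretch's F − R, require it to contain at least 80% of the area, and average the accepted centers. No visible loop is needed.

**3. Since the bias has no well-established size, what should they check?**

Almost no beads should qualify without ATP. Angle and spectral speeds should agree on crisp loops. Any spectral speed gap between loops and accepted clouds then reveals the effect of selection.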